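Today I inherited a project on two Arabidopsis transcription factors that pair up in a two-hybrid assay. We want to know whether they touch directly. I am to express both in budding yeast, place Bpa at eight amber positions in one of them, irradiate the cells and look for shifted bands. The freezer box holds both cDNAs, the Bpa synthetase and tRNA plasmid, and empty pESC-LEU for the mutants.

The proteins come from a plant, but my first concern is the yeast marker. A tRNA3-Leu gene begins 463 nucleotides before this vector's LEU2 start codon and reportedly impairs Bpa incorporation severely. Cloning straight in could make a direct contact look absent.

I will therefore remove that gene's HpaI–SfoI segment from the empty vector, after verifying that both sites are unique, and join the blunt ends. Once sequencing and growth on leucine-free plates check out, all eight mutants can inherit the deletion. No fold change is established, so I will test one mutant in both vector versions.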